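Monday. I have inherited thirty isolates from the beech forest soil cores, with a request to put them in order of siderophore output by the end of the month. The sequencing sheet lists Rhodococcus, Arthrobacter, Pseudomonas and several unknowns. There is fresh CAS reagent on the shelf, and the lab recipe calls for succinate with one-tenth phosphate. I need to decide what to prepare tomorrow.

If I follow that recipe alone, I will learn who produces well on succinate. A Rhodococcus could look empty there and excel on glucose, while glucose alone could hide a Pseudomonas. The evidence is too sparse to assign substrates by genus. So every isolate gets both, separately, with glucose at 20 mM, plus a 5 mM benzoate culture if the shaker has room. I will wash the inocula three times in saline and leave out added iron.

The reduced phosphate bothers me as well. It protects the color reaction, but I could lose over half the product. I will try several isolates at both that level and the full 70 mM or so, noting biomass and final pH. If full strength wins, I can dilute supernatants and blanks fivefold in water and match the desferrioxamine B standards to that background.

Harvests go on days 3, 5 and 9. From stable 630 nm readings, I will take (blank − sample)/blank, read off the concentration and correct for dilution. Each isolate's maximum sets its place, and near neighbors share a rank.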